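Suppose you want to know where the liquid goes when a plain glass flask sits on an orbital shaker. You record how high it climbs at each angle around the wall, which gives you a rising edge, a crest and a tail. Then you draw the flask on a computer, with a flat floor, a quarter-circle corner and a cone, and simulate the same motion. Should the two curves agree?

They may not, because your drawing has a kink that glass lacks. Carry the corner arc through 90° + α, where α is the cone's angle from vertical, so that the two meet tangentially. The wall moves less than a millimetre, which looks negligible in a static calculation. Yet flowing liquid crosses that kink, and the crest and tail can fall up to about 15 mm too low, with a false shoulder. Contact angle, surface tension and the unresolved water film matter little. The error's size is uncertain across conditions, so run both shapes.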